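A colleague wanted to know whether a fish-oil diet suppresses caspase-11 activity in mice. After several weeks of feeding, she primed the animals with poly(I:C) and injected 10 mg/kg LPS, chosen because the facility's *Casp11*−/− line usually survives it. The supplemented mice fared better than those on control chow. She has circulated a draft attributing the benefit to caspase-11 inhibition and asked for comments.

The attribution is premature, because a diet that only weakened TLR4 signaling could give the same curves. Priming induces caspase-11 but does not guarantee that TLR4 becomes dispensable for death. Her knockout control shows that one protein is needed and leaves the other untested.

She should first titrate ultrapure LPS in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice on control chow. About 25 mg/kg is a reasonable starting point, though it comes from a single colony and needs checking with her lot. The dose to keep is the smallest at which *Tlr4*−/− mice consistently reach humane endpoints, provided *Casp11*−/− mice remain better off. Perhaps only a quarter of the latter will live, and she should resist backing off to improve that. Without such a dose, she needs another readout.

She should then compare diets in wild-type and *Tlr4*−/− animals, with groups sized for partial rescue and monitoring past 48 hours. A benefit in the knockouts would show that TLR4 cannot be the whole explanation. Naming caspase-11 would still take direct biochemical evidence.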